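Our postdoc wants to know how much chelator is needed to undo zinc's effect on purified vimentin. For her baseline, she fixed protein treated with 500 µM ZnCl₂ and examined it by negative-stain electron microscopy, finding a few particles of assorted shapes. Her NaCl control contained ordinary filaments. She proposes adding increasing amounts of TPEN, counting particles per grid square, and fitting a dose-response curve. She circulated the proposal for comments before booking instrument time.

Build the curve from unwashed reactions assembled on glass and viewed by differential interference contrast and fluorescence. The main zinc product can be long bundles that are largely absent from grids, perhaps because blotting removes them. Particle counts could therefore track retention more than reversal.

For each dose, she should combine 5 µL of 10 µM vimentin (5 mM PIPES, pH 7.0, 0.1 mM DTT) with 5 µL of 1 mM ZnCl₂ on a slide. After 15 minutes covered at room temperature, she should confirm that fibres are present and that a protein-free blank has none. Bundling is better established at 2.5 mM zinc, which makes a useful positive control.

She can then introduce TPEN gently at the coverslip edge, including 1 mM final, and photograph the same wide fields after 30 minutes, preventing evaporation throughout. A solvent-only addition controls for disturbance. In companion drops, 1 mM Zinquin acid added before covering reports associated zinc, with excitation near 360 nm and emission at 450–520 nm. Reversal should disorganize fibres and dim that signal. Grids remain appropriate for her NaCl control.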